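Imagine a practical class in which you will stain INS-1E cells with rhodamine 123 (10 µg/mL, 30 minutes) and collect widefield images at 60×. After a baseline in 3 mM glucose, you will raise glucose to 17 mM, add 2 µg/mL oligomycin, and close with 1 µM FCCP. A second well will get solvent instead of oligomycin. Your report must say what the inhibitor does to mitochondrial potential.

**1. What will a whole-cell trace suggest, and why is that wrong?**

It will sink after oligomycin, suggesting hyperpolarization. That inference requires the quenched mitochondria to give off constant light, so that only cytosolic dye changes the total. Under these conditions the mitochondria themselves fade, and the total sinks although cytosolic dye does not.

**2. What should you measure instead?**

Measure the nucleus, which reflects cytosolic dye, and keep all mitochondria out of the region. First isolate them in the images, for example by spatial high-pass filtering, and graph their fluorescence to show the fading. Next, project the maximum of that series through time and select nuclear space they never cross. Read its intensity from the original frames with background removed.

**3. How do you decide what to write?**

Verify that the selected region loses signal with glucose and gains it with FCCP. Failure means repeating the work with calibrated, nonquenching TMRM. With a verified region, compare the inhibitor and solvent wells. Where the nucleus stays flat as the whole cell fades, write that oligomycin dimmed the mitochondria and gave no evidence of overall hyperpolarization.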